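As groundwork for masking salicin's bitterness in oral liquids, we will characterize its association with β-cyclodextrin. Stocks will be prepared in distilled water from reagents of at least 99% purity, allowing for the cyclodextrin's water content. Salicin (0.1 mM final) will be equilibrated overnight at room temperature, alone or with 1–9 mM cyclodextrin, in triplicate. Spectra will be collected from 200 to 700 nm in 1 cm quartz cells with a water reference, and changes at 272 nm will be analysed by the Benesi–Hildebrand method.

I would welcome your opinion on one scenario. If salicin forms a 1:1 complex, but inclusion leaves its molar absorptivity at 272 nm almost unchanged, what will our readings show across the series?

Your readings at 272 nm will be essentially flat. Salicin alone and salicin with 1–9 mM cyclodextrin will give about the same absorbance, roughly 0.1, even if much of it is complexed.

Absorbance is the sum of the contributions from free and bound salicin. Their total is fixed at 0.1 mM, so the change on binding equals the complex concentration multiplied by the path length and the difference in molar absorptivity. When that difference is nearly zero, so is the signal.

With a water reference and up to a ninetyfold excess of cyclodextrin, it is reasonable to ask whether the host could add a rising absorbance of its own. However, it consists of saturated glucose units and has no chromophore at 272 nm. At your purity, and below its solubility of about 16 mM, trace absorption or scattering should amount to no more than a slight baseline shift, leaving the series practically flat.

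The Benesi–Hildebrand plot will therefore use reciprocals of differences close to zero, magnifying noise and giving no meaningful slope, intercept or association constant. That outcome would not show that binding is absent, because a complex with unchanged absorptivity looks the same as no complex at this wavelength.

To obtain the constant in that event, use a proton NMR titration in D₂O, following salicin's aromatic protons. Shifts in the cyclodextrin's inward-facing H3 and H5, measured at comparable host and guest concentrations, would support inclusion.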